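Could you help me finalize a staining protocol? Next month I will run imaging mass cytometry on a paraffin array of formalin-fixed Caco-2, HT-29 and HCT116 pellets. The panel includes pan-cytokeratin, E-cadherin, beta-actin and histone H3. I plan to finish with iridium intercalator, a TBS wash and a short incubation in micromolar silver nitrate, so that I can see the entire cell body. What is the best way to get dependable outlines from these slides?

Most people would stain one slide, see silver throughout the cells, confirm that iridium matches H3, and carry on. A slide with flakes passes both tests. In this kind of pellet section, iridium followed by TBS and 10 µM silver nitrate leaves flakes containing both metals, probably because the stains precipitate together. They look like sample in your counterstain and also appear in iridium.

Remove the silver step. Take cytokeratin, E-cadherin and actin, provided each stains well, and map each channel's 0.5th–99.5th percentile range onto 0–1. Average them and segment with a nuclear channel. Check that the composite covers all three pellets.

Should silver prove essential, first cut four adjacent sections for iridium alone, silver alone after TBS, both with TBS between, and both with thorough water washes between. Inspect silver–iridium overlays. Flakes from a single stain mean that more than the combination is involved. Water is worth trying first, but adopt it as the fix only if it eliminates flakes that form with TBS.

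With your panel, I would run the array without silver.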